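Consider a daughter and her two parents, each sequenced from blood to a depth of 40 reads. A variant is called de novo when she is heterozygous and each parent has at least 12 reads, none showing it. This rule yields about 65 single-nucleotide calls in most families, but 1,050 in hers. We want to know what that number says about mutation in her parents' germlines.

The rule measures absence from blood, so we must ask how a transmitted allele could go missing there. Suppose a fraction f of one parent's blood cells has deleted a segment of the transmitted haplotype. At normal depth D, the intact haplotype supplies D/2 reads and the transmitted one supplies D(1 − f)/2.

With D = 40 and f = 0.95, these are 20 reads and one read. Total depth passes, yet the Poisson probability of seeing no transmitted read is exp(−1), or about 37%. Over many megabases, hundreds of inherited variants can thus qualify. The daughter really is heterozygous for them, so validating her genotypes cannot expose the error.

The test follows from the deletion's boundaries. False calls must lie inside it, so plot all calls by position. The parent retains essentially one haplotype there, so look for a depressed ratio of heterozygous to homozygous genotypes against other samples. If both signs appear, mask the segment and recount. Only a dispersed excess beyond the expectation for parental age can support germline hypermutation.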